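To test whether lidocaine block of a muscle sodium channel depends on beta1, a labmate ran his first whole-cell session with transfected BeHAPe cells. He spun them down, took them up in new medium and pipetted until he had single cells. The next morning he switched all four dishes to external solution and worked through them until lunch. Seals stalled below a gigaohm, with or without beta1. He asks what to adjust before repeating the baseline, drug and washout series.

The natural first move is to polish new pipettes and vary the suction, but that leaves the likely cause untouched. BeHAPe membranes bleb after exposure to fresh medium or shear, even with beta1 restored, and blebbed cells may never seal. His dishes also waited far too long in external solution.

He needs conditioned medium, which takes over a week to make. He should grow the cells to confluence in IMDM with 10% serum, leave them another week, filter the medium at 0.22 µm and refrigerate it. A day after transfection, he should detach cells with Versene, wash and resuspend them in this medium, and immediately put them through 10 µm nylon mesh. The mesh does the separating, so very little pipetting is needed. The cells then recover for 12–16 hours in conditioned medium, sparsely plated across several plastic dishes.

Each dish should enter the bath only when he is ready. Sealing, baseline, lidocaine and washout must fit into about 30 minutes, which may allow one cell per dish. These partial remedies come from one laboratory's experience, so he should check his yield in a pilot.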